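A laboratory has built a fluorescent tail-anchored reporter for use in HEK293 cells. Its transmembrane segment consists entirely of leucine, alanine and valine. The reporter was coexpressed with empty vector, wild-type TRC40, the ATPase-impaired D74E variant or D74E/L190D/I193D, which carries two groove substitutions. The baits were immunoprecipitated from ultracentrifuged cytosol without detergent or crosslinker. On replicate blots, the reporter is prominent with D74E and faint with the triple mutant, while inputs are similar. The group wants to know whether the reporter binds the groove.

The reporter's segment is purely hydrophobic, with no histidine at its center or anywhere else. That matters because L190D/I193D can retain golgins with a central transmembrane histidine, possibly by accommodating it at the new negative patch. For such a protein, persistent binding would call for the opposite-charge mutant before any verdict. This reporter has no such residue, and its binding falls, so the ordinary comparison applies.

The calculation follows from how the bands arise.

1. Let B be the amount of bait recovered and f the fraction of that bait carrying reporter. D74E raises f because impaired ATP hydrolysis stalls client release.
2. Within the linear range of the blot, the reporter signal is C = a × f × B + c, where a is a detection factor and c is background. Estimate c from the empty-vector lane and subtract it.
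3. The background-corrected bait signal is T = b × B, where b is the bait's detection factor. Dividing gives R = (C − c)/T = (a/b) × f, which removes differences in bait recovery.
4. For lanes on the same blot, the detection factors cancel. Therefore Q = R(triple mutant)/R(D74E) estimates reporter occupancy on the mutant relative to the trap. Calculate Q for each replicate.
5. Check that D74E recovers more reporter per bait than wild type does, as expected for trapping. The similar inputs already argue against a shortage of reporter in the mutant sample.
6. Interpret Q. Placing aspartates in a hydrophobic groove disfavors a purely hydrophobic segment, so groove binding predicts a value well below one.

If the faint band gives a consistently low Q after normalization, report that the reporter behaves as an ordinary groove client. No lysine mutant is needed for that conclusion. Whether the reporter requires TRC40 to reach its membrane is a separate question, addressed by depleting TRC40 and WRB together.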